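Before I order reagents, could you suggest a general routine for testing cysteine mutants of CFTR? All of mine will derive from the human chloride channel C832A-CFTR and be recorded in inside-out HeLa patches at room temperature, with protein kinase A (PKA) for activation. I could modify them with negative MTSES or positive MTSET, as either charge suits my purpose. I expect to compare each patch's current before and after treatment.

A before-and-after comparison is customary, but it lumps your cysteine's response together with the parent's. In your very system, 50 µM MTSES heavily and irreversibly inhibits C832A-CFTR, and MTSET lifts its current two- to threefold. Since either charge will do, choose MTSET.

Other groups' results are mixed, so establish the background on your rig. Treat a few parent patches with 50 µM MTSET or vehicle, some ahead of PKA and some following it, and rinse. Always subtract leak and supply 1 mM ATP.

Next, handle parent and mutants alike. Take more than three minutes of ATP-only baseline, apply MTSET to a plateau starting at 50 µM, rinse, and finish with 75 nM PKA until the current is steady. State the current after MTSET relative to both the baseline and the final PKA level.

Should your parent prove indifferent to MTSET, a mere doubling in a mutant may be meaningful. Whatever it does, reserve the word "responsive" for mutants whose change clearly differs from it.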